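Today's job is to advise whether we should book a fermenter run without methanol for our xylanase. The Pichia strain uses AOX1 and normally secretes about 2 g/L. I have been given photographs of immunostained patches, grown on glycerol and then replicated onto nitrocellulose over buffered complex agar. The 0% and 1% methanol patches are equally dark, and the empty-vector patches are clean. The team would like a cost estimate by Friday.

I cannot budget for equal yields from these photographs. Strong secretors can darken a membrane completely without added methanol, probably because a little derepressed output saturates the stain. I would expect a visible dose response only from a weak secretor. That expectation is thinly supported, so I will repeat the zero plate away from methanol vapor. For the decision itself, I will grow liquid cultures with and without methanol, match their densities, and compare serial supernatant dilutions by Western blot. The costing must wait for that ratio.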